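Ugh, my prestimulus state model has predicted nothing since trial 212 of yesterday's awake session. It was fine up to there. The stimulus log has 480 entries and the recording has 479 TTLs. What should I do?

You most likely dropped a TTL around trial 212, so every later response is paired with the wrong log entry. That is usually fully recoverable.

1. Plot the intervals between TTLs. Look for one near 212 that spans two trials. If the timing was jittered, compare them with the logged intervals, which should match again after shifting by one.
2. Inspect the raw trigger channel and LFP in that gap. A weak pulse needs a lower detection threshold. An evoked response without a pulse suggests a lost trigger, while neither suggests the stimulus never fired.
3. On a copy, remove the unmatched log entry, pair the remaining 479 and rerun the model. Confirm that logged and recorded times agree to the end, allowing for slow clock drift.

If there is no long interval, check for dropped recording samples or a missing first or last pulse. If alignment is right, or your model never uses the log, look at the raw LFP around 212 for a reference problem, movement or a lasting change in arousal. Should the pairing stay ambiguous, keep only the verified trials before the break.

For future sessions, match events by timestamp and make the script stop whenever the counts differ.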